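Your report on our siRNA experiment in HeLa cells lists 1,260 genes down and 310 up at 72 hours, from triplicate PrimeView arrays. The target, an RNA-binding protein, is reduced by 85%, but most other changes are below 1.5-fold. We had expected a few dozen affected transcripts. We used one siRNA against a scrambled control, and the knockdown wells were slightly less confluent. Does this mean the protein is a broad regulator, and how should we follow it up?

These data don't yet show that it is a broad regulator. With a single siRNA, the likeliest explanation for many small, mostly downward changes is off-target silencing, in which the siRNA's seed region represses hundreds of transcripts as a microRNA would. Intensity-dependent skew can also survive RMA and make unchanged genes significant, perhaps especially when regulation is lopsided. Slower growth probably contributes too, given the lower confluence, and 72 hours allows plenty of secondary effects. A real role in stabilizing many RNAs remains possible.

Three checks need no new samples. First, plot log fold change against mean log intensity. If the bulk tilts or bends away from zero, apply global rank-invariant set normalization and retest, treating lost hits as suspect. This corrects each array with a lowess curve fitted to the same 5,000 iteratively selected, rank-stable probe sets, since fitting all genes could erase real downregulation. Use Sylamer to test whether the downregulated genes' 3' UTRs are enriched for matches to guide positions 2 to 8, which would indicate seed effects. Then run gene set enrichment, where a fall in cell cycle genes would implicate growth.

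Next, repeat with two or three siRNAs with different seeds, at the lowest effective dose, often 1 to 10 nM. Include mock and nontargeting controls, harvest at matched confluence at about 48 hours, and confirm protein loss by western blot. Testing 10 to 15 hits by qPCR first will show cheaply whether more arrays are worthwhile. Trust the changes shared across siRNAs, and use CRISPRi if you cannot find others that work.

The strongest confirmation is rescue with an siRNA-resistant construct. To identify direct targets, compare the surviving genes with binding data, checking ENCODE for existing eCLIP results before generating your own.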